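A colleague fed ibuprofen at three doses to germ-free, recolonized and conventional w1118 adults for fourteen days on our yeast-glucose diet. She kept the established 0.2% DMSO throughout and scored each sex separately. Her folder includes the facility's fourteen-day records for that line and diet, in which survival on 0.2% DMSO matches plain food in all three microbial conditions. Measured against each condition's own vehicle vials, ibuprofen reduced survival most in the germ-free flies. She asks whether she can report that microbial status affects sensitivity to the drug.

Deaths in a feeding assay come from background mortality, from the test compound and sometimes from the liquid used to deliver it. Microbial status can influence all three. The last becomes a problem when a DMSO level chosen for conventional flies is carried untested into germ-free ones. At around 2.5%, the solvent itself can kill germ-free adults and make a drug look more toxic to them. Such an assay needs rebuilding at roughly 0.25% or less.

Her folder settles that question. She used 0.2%, and that level is already validated for the same line, diet and duration, in her germ-free and recolonized flies as well as the conventional ones. Keeping the established recipe was correct, and there is no reason to dilute further or run another pilot. The ordinary analysis can go ahead.

1. She should confirm from the routine plating records that the germ-free vials stayed sterile and the recolonized flies carried the intended bacteria.

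2. She should plot survival by dose, sex and microbial condition, censoring escaped flies when they were lost and survivors at day fourteen.

3. She should keep each condition's own vehicle group as its reference, so that baseline survival differences are not assigned to ibuprofen.

4. She should fit a survival model containing dose, microbial condition and their interaction, allowing for sex and for flies sharing a vial. If she uses a Cox model, she should check the proportional hazards assumption.

5. She should report the drug's effect in each condition with confidence intervals. The interaction is the direct test of whether those effects differ.

If that test supports the pattern she sees, she can report that microbial status changes sensitivity to dietary ibuprofen in this line and on this diet. Survival counts do not identify the mechanism, so a claim that bacteria break down the drug would need chemical measurements. Her design stands as it is.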